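A fly geneticist would naturally assume that stem cells still misshapen after cell death is blocked have a defect independent of death. But the blocker, DIAP1, can itself enlarge cells, for unknown reasons, and large cells have wavier edges.

Someone comparing air-exposed lung cultures might similarly blame slow nanoparticle passage on the cells, when a thicker film of surface liquid is possibly responsible. In either case, a physical dimension can slip into a measurement meant to report something else.

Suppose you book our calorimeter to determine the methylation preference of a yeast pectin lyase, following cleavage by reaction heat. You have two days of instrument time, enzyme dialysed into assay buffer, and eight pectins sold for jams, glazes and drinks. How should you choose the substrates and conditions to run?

Products made for different uses rarely differ in just one respect. Here the stray dimension, like cell area or film depth, is chain length. Some bacterial lyases are faster on shorter pectins, and size can predict their activity better than methylation. If yours behaves similarly, it will seem to favour the ester content of your most fragmented product.

Before your booking, measure methylation and send us all eight for size-exclusion chromatography. Choose three of similar size and widely spaced methylation, plus a shorter one of matching methylation to check for a size effect. Methylation often influences Km more than Vmax in pectate lyases and can shift both in a pectin lyase like yours, so the apparent preference can depend on concentration. Plan runs spanning 0.01–2 mg/mL, as signal allows, and compare Vmax/Km.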